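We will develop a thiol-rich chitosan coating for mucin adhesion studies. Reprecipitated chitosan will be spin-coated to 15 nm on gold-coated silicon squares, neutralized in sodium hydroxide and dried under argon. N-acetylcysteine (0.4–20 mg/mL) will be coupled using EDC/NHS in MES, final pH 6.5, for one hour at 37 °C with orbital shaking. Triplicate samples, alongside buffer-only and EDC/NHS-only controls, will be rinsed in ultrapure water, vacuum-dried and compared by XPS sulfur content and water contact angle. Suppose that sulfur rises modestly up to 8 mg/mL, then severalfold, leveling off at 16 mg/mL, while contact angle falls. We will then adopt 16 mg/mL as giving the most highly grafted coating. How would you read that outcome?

The shape of that sulfur curve catches my attention. If N-acetylcysteine were simply coupling to a fixed supply of amines, I would expect a smooth rise toward saturation. A severalfold jump over one doubling of concentration suggests that something else may have changed at the surface.

Could concentrated N-acetylcysteine acidify the bath and dissolve the chitosan? The final pH is given as 6.5, so I can set aside outright acid stripping. Still, that is near the pKa of chitosan, and a 15 nm film shaken at 37 °C could swell, thin or lift in places. Loose reagent is a smaller worry because it is water soluble, although some could remain paired with protonated amines.

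The gold underneath concerns me more. N-acetylcysteine is a small thiol that can pass through swollen chitosan and bind gold without any coupling agent, possibly displacing the weakly attached polymer. XPS samples roughly the top 5 to 10 nm, so this sulfur would be largely hidden beneath an intact film but become prominent as the film was lost. The plateau could then reflect a filled layer on gold, whose exposed carboxyl groups would also lower the contact angle. Neither control contains thiol, so neither tests this explanation.

The spectra should help separate these possibilities. Gold-bound thiolate has its main S 2p component near 162 eV, whereas free thiol and disulfide lie around 163.5 to 164 eV. An intact coating should also keep the Au 4f signal very weak.

I would read the outcome as carrying a substantial risk of thiol binding to gold with chitosan loss. I am unsure that this dominates, but confident that total sulfur and wetting cannot exclude it. Before adopting 16 mg/mL, I would examine the S 2p and Au 4f regions across the series and add pH-matched N-acetylcysteine controls without EDC/NHS. I would accept that concentration only if the gold stays buried and the extra sulfur requires coupling and is not thiolate.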